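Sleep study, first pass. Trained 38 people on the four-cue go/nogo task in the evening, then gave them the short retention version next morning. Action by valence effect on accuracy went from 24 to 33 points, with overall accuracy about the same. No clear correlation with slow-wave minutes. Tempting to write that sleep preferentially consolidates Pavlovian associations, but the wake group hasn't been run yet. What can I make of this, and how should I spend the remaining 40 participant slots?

I can say that the bias was larger on the morning test, but not that sleep caused it. Time of day, elapsed time and test version all changed together. If the retention version omits feedback, that alone could plausibly raise the bias this much without hurting overall accuracy, perhaps because people feel less in control or press more cautiously. The slow-wave null says little with 38 people.

First I'll put a paired confidence interval on the nine points, using the last training trials as the baseline, since the session average includes early learning. I'll also check which cues moved, because flat overall accuracy suggests congruent cues gained while incongruent ones lost. Less pressing for both loss cues, with go-to-win steady, would fit missing feedback, though it wouldn't exclude sleep.

If the increase holds, I'll put all 40 slots into a wake group with morning training, the same delay and test, and no naps. The preregistered comparison will be retention bias adjusted for late training bias, with 80% power for about d = 0.65. A similar rise would point to time or test format. A smaller one would fit a sleep effect, though time of day and cohort would remain confounded.

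If the increase vanishes against late training, or I can't match recruitment, I'll instead randomise 20 to sleep and 20 to wake, giving the retention version both immediately and after 12 hours. That separates format from delay, but only detects about d = 0.9, so I'd treat it as a pilot.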